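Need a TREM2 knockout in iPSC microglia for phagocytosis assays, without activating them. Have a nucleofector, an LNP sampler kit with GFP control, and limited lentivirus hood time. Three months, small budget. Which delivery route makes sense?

I'd nucleofect Cas9 RNP into the iPSCs, then differentiate them. The microglia never encounter a delivery reagent, it's cheap, and TREM2 knockout iPSCs are known to make microglia. Three months is tight but workable if your differentiation is already running.

- In weeks one and two, test two or three modified synthetic sgRNAs against exon 2. Start with about 200,000 cells, 40 pmol Cas9 and 100 pmol guide per 20 µL. On a Lonza 4D, P3 buffer with CA-137 is a common choice. Recover with ROCK inhibitor, and check indels by Sanger sequencing and ICE after three or four days.
- In week three, expand and bank two pools made with different guides, aiming for over 80% frameshifts. Nucleofect again if they fall short, since cloning costs another three or four weeks.
- In weeks four to ten, differentiate both alongside an AAVS1-targeted control. Stagger two or three batches, using a roughly 40-day protocol through hematopoietic progenitors.
- In the remaining weeks, genotype again, confirm TREM2 loss by flow cytometry or soluble TREM2 ELISA, and run the assays.

The LNPs are the better choice if you only have differentiated microglia, or your protocol takes too long. Check delivery and toxicity with GFP, but choose the formulation by indels, since the brightest may not be best at carrying a long mRNA plus guide. Load each tolerated one with N1-methylpseudouridine Cas9 mRNA and modified guide, titrating around 25 to 200 ng total RNA per well of a 96-well plate. Wait seven to ten days, and compare TNF, IL-6 and interferon response genes against untreated cells. I'd skip lentivirus, because microglia transduce poorly without Vpx and can mount an antiviral response.

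For phagocytosis, use pHrodo-labeled myelin or apoptotic neurons, which depend more on TREM2 than beads or zymosan do, and include cytochalasin D as a negative control. Keep growth factors topped up and normalize to live cells, because TREM2 knockouts survive stress poorly and cell loss can look like an uptake defect.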